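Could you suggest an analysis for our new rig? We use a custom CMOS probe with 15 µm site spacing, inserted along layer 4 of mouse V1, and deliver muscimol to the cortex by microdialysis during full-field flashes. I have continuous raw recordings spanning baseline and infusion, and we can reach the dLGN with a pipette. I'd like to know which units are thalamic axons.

Look for units that keep some firing while adjacent cortical cells go almost silent, comparing their infusion/baseline rate ratios. Thalamic axons can drop by about 80% themselves, so screening for unchanged rates would miss them. In each candidate's multichannel average, require a brief spike and then a second peak lasting over 1 ms and extending beyond roughly 100 µm. Confirm that dLGN tetrodotoxin (100 nL, 100 µM) eliminates the leftover spikes. Results differ across labs, so use those confirmed units to check the suppression with your delivery system.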